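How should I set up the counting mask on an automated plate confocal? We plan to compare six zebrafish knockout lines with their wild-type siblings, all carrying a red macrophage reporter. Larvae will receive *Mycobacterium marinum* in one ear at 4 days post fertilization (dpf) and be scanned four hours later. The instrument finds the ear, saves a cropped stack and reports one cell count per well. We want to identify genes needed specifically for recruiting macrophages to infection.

Most people would first train the mask to follow the wall of the otic vesicle. At 4 dpf, however, macrophages gather around the vesicle during the first five hours of this infection. That mask would miss them, and a tight crop would discard them permanently. Choose the region after seeing where the cells go.

1. Turn off cropping. Collect stacks of the ear and neighbouring tissue in infected and mock-injected wild types at 4 dpf. Filming from one to five hours after injection works.
2. If many recruited cells lie outside, try two masks, one for the interior and one for a surrounding band. Make the band cover the area where infected larvae have more macrophages than mocks.
3. Lock both masks before comparing lines. Export the two counts separately, then add them for each larva.
4. Include mocks for every genotype, and compare infected totals with those. This allows for resident cells and cells attracted by the needle wound.
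5. Rerun the analysis with narrower and wider bands. The summed measure has not been validated, so check that each hit survives.

Alternatively, inject at 3 dpf and count four hours later. An interior mask works at that age and can reveal a recruitment defect.

Calling a hit infection-specific takes more work. Compare overall macrophage numbers and test an unrelated attractant such as leukotriene B4. Normal results only argue against a shortage of cells or a general inability to migrate. Also amputate the tail fins of uninfected knockouts and wild types at 3 dpf, and count recruited macrophages after four hours. Do this even if another injury test looks normal, because injury assays can disagree. Restrict the claim to the stimuli you tested.

For your 4 dpf screen, save the full fields and run the wild-type plate before programming any mask.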